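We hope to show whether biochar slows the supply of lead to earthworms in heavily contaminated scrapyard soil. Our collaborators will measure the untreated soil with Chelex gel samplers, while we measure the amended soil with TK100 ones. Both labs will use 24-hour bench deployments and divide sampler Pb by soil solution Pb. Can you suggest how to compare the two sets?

Put both treatments on Chelex and run them together. In heavily contaminated soil, TK100 reads roughly three to ten times more Pb, enough to hide a real benefit from biochar. Acidification by the resin is the likely cause, but method or run differences may contribute, and no fixed factor will safely reconcile the sets. Before blaming TK100 for any discrepancy between your labs, test both samplers in a stirred, pH-buffered Pb standard and correct calibration errors. Save TK100 for Sr or combined Sr and Pb isotopes, and judge the biochar on Chelex results.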